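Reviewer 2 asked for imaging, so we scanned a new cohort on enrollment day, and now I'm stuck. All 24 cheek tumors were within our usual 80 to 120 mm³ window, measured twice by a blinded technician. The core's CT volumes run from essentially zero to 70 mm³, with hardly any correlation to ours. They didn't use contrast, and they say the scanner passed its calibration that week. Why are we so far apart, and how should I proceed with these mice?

The calipers are most likely measuring normal cheek. Skin, masseter and any Matrigel or swelling all count, so a reading near 100 mm³ can mean almost no tumor. Blinded repeats reproduce that bias. Your narrow enrollment window also makes a poor correlation almost inevitable, though it doesn't explain the lower volumes.

The CT could be off too, since tumor and muscle look nearly identical without contrast, regardless of calibration. Ask the core how they drew the outlines. For one-sided tumors, your existing scans should do: have them register each head to its mirror image, subtract the healthy side and inspect the overlays.

Measure tumor-free cheeks blind with both methods to find their detection floors, and rescan a few repositioned mice for repeatability. Repeatable volumes can still be inaccurate, so if doubt remains, image six to eight mice spanning the CT range by high-frequency ultrasound, T2-weighted MRI or contrast CT. Or dissect three or four for histology and weight, taking 1 mg as roughly 1 mm³.

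Keep the cohort, delay treatment if your endpoints allow, and rescan. Enroll mice with tumors clearly above the CT floor and randomize within blocks of imaged volume. Choose the starting size afresh, since 100 mm³ on CT may come considerably later. If dosing has begun, continue and analyze with baseline imaging as a covariate, without dropping mice afterward. Calculate fold-change only between imaged volumes, with baselines well above rescan error, because inflated caliper baselines compress it.

Give the reviewer both measurements. If the calipers prove biased, say so and check your earlier conclusions against endpoint tumor weights or later absolute volumes, dropping caliper fold-change. If you can't image future cohorts, randomizing on a fixed day after implantation is a reasonable fallback.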